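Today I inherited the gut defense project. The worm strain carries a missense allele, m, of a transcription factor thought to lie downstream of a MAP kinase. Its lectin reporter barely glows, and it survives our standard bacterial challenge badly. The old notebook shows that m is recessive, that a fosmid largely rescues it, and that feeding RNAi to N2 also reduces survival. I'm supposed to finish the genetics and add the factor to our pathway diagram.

An activating arrow is tempting, but what else fits? The factor might repress until the kinase switches it, with m unable to switch. Wild-type protein could outcompete it, explaining recessiveness and rescue. RNAi in N2 would still reduce survival because defenses couldn't be induced. Nothing in the notebook excludes this.

1. My priority is to take the protein away from the mutant. I'll put m/m and wild type on the RNAi and on empty vector, and score glow and survival separately. Restored glow would mean the mutant product actively causes the defect. Survival should improve only toward the null level, so continued deaths wouldn't cancel that finding. If nothing moves, I must verify knockdown before concluding anything.

2. I need nulls, preferably two independent ones. If RNAi restores the glow, I can mutagenize m/m, pick bright descendants and look for stop codons within the gene.

3. I'll compare m/m, m/+, m/null, null/+ and null/null with wild type. Merely losing function shouldn't be worse than having no protein. If m/m and m/null are both worse than null/null, m has a harmful activity, however healthy m/+ looks.

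4. To learn the normal job, I'll run qPCR on several endogenous targets in nulls and wild type, both challenged and unchallenged. Failed induction means a positive role. Normal resting levels wouldn't exclude repression, since resting kinase activity may already relieve it.

5. I'll cross the null into the kinase null. If the kinase mutant's low basal expression recovers, the factor represses without signal. Together with failed induction, that supports a switch. The double should resemble the factor's single null, and weaker suppression would suggest other kinase outputs. Adding back the wild-type factor should lower expression again.

If m matches the null or is milder everywhere, and effective RNAi doesn't revert it, I'll call it loss of function. The precedent for my worry is a single gene, so I can't say how likely it is here. Nor would these crosses prove a phosphorylation defect. For now, m is a recessive missense allele and the diagram gets no arrow.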